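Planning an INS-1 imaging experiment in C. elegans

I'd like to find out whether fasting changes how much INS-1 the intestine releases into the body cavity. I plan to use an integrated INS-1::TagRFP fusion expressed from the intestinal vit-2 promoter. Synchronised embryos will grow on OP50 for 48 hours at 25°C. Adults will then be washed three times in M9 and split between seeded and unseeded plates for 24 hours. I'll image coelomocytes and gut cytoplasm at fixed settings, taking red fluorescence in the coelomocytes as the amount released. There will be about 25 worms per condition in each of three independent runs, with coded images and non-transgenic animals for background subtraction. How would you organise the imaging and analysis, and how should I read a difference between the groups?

Your coelomocyte signal reflects production, release, uptake and clearance, so compare their timing. After 48 hours at 25°C, your worms are young adults and vit-2 has been active for only a few hours. Fed animals then get another 24 hours of strong expression, while fasting turns this yolk promoter down. Total reporter production could differ severalfold as a rough estimate, enough to match or swamp a secretion change.

TagRFP also persists in coelomocyte lysosomes, probably for many hours or longer, so it records accumulated uptake. Dividing by gut fluorescence won't fix this: the fasted gut can empty while coelomocytes retain earlier signal, making secretion appear increased.

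I expect dimmer guts and probably dimmer coelomocytes after fasting, even with unchanged secretion efficiency, so you couldn't read that as regulated INS-1 release. Switch to an intestinal promoter such as ges-1, verifying stable transgene mRNA during fasting, and include a signal-peptide-TagRFP control under the same promoter to track general secretion and uptake. Image at the split and at roughly 2, 4, 8 and 24 hours, taking unsaturated stacks of the same coelomocyte pair and gut region and reporting each integrated intensity per worm. Slower coelomocyte accumulation with gut retention, absent from the control, would support reduced release.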